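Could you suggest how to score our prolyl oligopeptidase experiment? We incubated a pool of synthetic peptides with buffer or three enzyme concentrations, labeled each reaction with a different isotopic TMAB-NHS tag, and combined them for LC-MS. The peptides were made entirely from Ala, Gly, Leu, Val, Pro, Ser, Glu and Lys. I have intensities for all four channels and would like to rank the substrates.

Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, shifting ratios without any cleavage, so peptides bearing those residues are normally excluded. Your eight building blocks include none of them, so keep the whole pool and score it as usual. Confirm the identifications, then rank by 1 − enzyme intensity / buffer intensity. At your highest concentration, call losses of at least 60% good substrates and 20–60% weak ones. Check that loss grows with concentration, and list rising product peaks separately.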